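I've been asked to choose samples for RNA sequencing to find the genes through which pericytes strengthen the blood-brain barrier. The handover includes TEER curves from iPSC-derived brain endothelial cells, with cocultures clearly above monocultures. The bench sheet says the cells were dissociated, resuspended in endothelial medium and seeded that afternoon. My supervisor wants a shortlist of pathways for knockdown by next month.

My shortlist will reflect whatever separates those groups, and I see no ROCK inhibitor on the sheet. That omission can halve monoculture TEER even in fresh cells, and pericytes can close the gap. I could spend months knocking down genes for recovery from replating. Good junction images wouldn't reassure me, since weakened sheets can look normal.

Before sequencing, I'll split one harvest and plate it with or without 10 µM Y-27632. At 24 hours I'll remove the drug from both compartments, then put half of each set over pericytes, one per five endothelial cells, keeping endothelial medium throughout. I need duplicate filters, three differentiations and a week of daily readings, each blank-corrected and multiplied by area.

If pericytes improve on a high, sustained, inhibitor-treated monoculture, I'll sequence that pair. If they merely bring untreated cells up to it, I'll tell my supervisor that our contrast concerns rescue. The evidence is too narrow to predict our line, and TEER won't tell me whether pericytes alter transcytosis.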